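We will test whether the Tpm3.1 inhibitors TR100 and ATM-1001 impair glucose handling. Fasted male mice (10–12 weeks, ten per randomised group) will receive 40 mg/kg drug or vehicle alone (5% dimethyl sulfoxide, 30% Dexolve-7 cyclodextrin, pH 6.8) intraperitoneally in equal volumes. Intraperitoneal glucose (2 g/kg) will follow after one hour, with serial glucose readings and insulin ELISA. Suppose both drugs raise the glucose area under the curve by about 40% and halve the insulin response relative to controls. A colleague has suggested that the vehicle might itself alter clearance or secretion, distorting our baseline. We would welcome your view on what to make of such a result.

Your colleague's concern is reasonable in principle, since dimethyl sulfoxide has biological effects and a concentrated cyclodextrin injection imposes an osmotic load. However, every group receives the same vehicle, volume and timing, so any baseline shift is shared. To create your result, the vehicle would have to act very differently when carrying drug, or greatly improve glucose handling only in controls. Neither is likely at this magnitude, particularly as sulfobutylether cyclodextrin is a poor cholesterol extractor and is rapidly cleared. A saline group would describe the baseline, but the comparison does not depend on one.

The separate question is whether the drugs act through Tpm3.1. Agreement between two compounds is encouraging, although related inhibitors can share off-target effects. That limits the mechanistic claim without undermining the measured effect.

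I would conclude that both drugs acutely impair glucose tolerance at this dose. Halved insulin despite higher glucose points to reduced glucose-stimulated secretion as a major contributor, since insulin resistance alone would usually raise insulin. The vehicle group is the right control, and you can proceed as planned. Isolated islets would test for a direct secretory effect, and loss of the drug response in Tpm3.1-null mice would establish target dependence.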